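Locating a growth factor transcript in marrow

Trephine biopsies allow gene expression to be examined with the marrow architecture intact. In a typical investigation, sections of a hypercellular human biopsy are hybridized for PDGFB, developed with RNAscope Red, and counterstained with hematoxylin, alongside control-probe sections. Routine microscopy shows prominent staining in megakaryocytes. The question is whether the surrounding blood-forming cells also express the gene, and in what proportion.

The red reaction product on these slides is fluorescent as well as colored. This matters because small marrow cells consist mostly of darkly stained nucleus, which can conceal dots in transmitted light. Strongly labeled megakaryocytes remain easy to see and may be mistaken for the sole source.

Always pair each brightfield photograph with a TRITC/Cy3 image of the same field before classifying cells as negative. Align the pair, identify cells by their brightfield appearance, and count their fluorescent dots. Discount diffuse glow and objects that also shine green, since bone and erythrocytes autofluoresce.

Image the negative control under identical conditions and choose a threshold that excludes more than 99% of its cells. Test cells below that threshold are reported as not detected, provided the positive control demonstrates preserved RNA.

Support for this practice is qualitative and comes from mouse tissue, so determine what proportion of fluorescence-positive cells brightfield overlooks in each class. State the frequency and strength of labeling separately, and use lineage markers before naming the smaller positive cells.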